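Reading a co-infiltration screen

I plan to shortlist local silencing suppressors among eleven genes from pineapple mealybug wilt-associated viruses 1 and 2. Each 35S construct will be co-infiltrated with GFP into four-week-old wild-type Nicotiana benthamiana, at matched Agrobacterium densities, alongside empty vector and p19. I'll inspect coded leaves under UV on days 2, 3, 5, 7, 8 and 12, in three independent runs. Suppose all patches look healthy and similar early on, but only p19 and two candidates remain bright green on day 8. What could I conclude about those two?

In wild-type N. benthamiana, transient GFP expression peaks after roughly two to three days and then fades as the plant silences it. Your empty vector shows that this fading occurred, and p19 shows that suppression can prevent it.

Fluorescence is an indirect measure of GFP messenger RNA, so could the two candidates be brighter for another reason? Better delivery or generally stronger expression should already show in the early patches, yet these were similar at matched bacterial densities. Tissue damage can autofluoresce, but it tends to look yellowish or brown and is readily distinguished from bright green GFP. Coded scoring and three independent runs make observer bias or leaf variation unlikely. Equal early expression followed by selective persistence is the pattern expected from suppression.

You can conclude that both candidates behave as local silencing suppressors in this assay and belong on your shortlist. The day 12 observations will show how durable their activity is compared with p19.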